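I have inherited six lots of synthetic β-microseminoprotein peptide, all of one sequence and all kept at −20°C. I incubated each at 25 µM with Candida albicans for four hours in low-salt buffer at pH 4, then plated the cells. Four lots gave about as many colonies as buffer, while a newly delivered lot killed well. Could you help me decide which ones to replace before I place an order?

A full plate can come from intact peptide that is inhibited by calcium. These peptides can lose activity in the freezer and regain it with EDTA, probably because they pick up trace calcium. Leaving calcium out of the buffer does not remove what is bound, so hold the order and retest.

1. Prepare replicate tubes of buffer, 25 µM EDTA, 25 µM peptide, and peptide premixed with EDTA at 25 µM each. All lots can share the first two.
2. Include the new lot with EDTA as your positive control.
3. Match volumes at pH 4, add about 10,000 cells per tube, incubate for four hours at 37°C, and plate.
4. Calculate percent killing as 100 × (1 − treated colonies / control colonies). Compare plain peptide with buffer, and the premix with EDTA alone, since the chelator can itself inhibit fungi.

Set the pass mark from the new lot and keep anything that passes either way, labeling lots that need EDTA. Recovery may be incomplete. Replace a lot only after repeated failures, including at 50 µM EDTA with its own control, while the positive control kills and EDTA alone does not.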